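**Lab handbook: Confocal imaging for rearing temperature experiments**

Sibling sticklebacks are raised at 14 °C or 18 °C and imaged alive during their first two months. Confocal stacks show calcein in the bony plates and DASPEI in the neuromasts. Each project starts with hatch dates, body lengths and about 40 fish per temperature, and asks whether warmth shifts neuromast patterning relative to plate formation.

1. Reserve eight fish per temperature for weekly calcein alone, because this label can be repeated.
2. Sample fresh fish for every neuromast session. Repeated DASPEI reportedly misses neuromasts, mimicking delayed development, and confocal optics cannot recover unlabelled organs.
3. Give sampled fish calcein, then DASPEI one or two days later. Image and retire them to prevent a second exposure.
4. Compare temperatures at equal plate counts, because age does not fix stage.
5. Check restained spares against stage-matched, first-time siblings throughout the schedule, because evidence is limited and laboratories disagree.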